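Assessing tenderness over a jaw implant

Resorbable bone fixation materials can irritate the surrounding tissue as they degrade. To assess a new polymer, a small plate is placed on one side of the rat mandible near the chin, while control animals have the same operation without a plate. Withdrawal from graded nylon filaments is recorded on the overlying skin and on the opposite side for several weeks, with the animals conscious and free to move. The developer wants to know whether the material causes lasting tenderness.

Most people would reach for the hind paw filaments and subtract one side from the other. Both habits can mislead on the chin.

Rats investigate an approaching filament, so first spend about 12 days teaching them to rear and eat biscuit steadily from your fingers. The chin is then accessible, but thresholds average about 16–32 g, beyond the paw set's 15 g limit. Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g in an up-down sequence from 8 g, taking six responses around threshold. Count only flinches and fast withdrawals.

Subtraction assumes that the untouched side stays still. After nerve constriction its threshold can roughly double, and a similar rise here would make a harmless plate look painful. Express each side relative to its own three preoperative baselines, and infer tenderness only if the implanted side falls further than in controls.

Experience is limited to one laboratory's nerve injury work, so check your baseline range and follow the untouched side separately. Record eating too, since a sore jaw may change the conditions of the test.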